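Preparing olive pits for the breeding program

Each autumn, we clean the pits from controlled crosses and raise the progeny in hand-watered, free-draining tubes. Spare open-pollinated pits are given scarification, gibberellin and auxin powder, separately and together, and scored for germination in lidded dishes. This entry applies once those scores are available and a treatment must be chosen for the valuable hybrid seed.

1. Retain components that scored badly. Dish rankings can reverse in soil, possibly because watering removes gibberellin before it penetrates unscarified pits.
2. Sow about 70 spare pits per treatment in normally watered tubes, since olive needs its own check. Include untreated pits, each component, scarification plus gibberellin, and all three.
3. Scarify first, soak second and powder last, drying between steps, so that the hormones are neither destroyed nor rinsed off.
4. Choose by live seedlings per pit sown, waiting at least two months and until emergence levels off, because early counts miss slow starters.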